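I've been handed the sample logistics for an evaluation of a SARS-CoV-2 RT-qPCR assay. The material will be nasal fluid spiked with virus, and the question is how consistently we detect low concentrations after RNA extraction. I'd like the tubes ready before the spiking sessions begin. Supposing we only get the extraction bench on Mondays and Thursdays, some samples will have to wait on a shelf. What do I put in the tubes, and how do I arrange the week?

I need a liquid that I can dispense early and leave alone. Proteinase K in plain water fits, since the dilute enzyme stays active for over two weeks at room temperature. Adding it on extraction day might preserve the RNA equally well, but I'd be uncapping every sample before it had been heated. So each tube gets 1 mL at 0.4 mg/mL beforehand.

Viral RNA in spiked nasal fluid holds for three days at room temperature in this liquid. That applies to QIAamp Viral RNA extraction, so I'll use that kit, taking 140 μL and eluting in 40 μL. Preservation with aged enzyme is untested, which I can sidestep by filling tubes shortly before each session.

Before opening, I'll give the tubes 30 minutes at 37°C and 30 minutes at 75°C under containment. This abolishes detectable infectivity of cultured virus, but with nasal fluid present I'll handle them as infectious until we confirm inactivation here.

I'll book spiking for Tuesdays and Friday afternoons, with extraction on Thursday and Monday mornings, so nothing waits beyond three days.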